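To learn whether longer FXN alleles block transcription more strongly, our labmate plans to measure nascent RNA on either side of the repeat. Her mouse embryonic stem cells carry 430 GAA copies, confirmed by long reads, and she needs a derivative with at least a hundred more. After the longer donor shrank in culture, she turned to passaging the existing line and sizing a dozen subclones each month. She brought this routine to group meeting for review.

A long integrated FXN tract generally survives a double-strand break beside it, and in roughly 3% of clones repair adds some 100–240 copies. She can use this instead of waiting for spontaneous drift. Substituting a nickase for safety could forfeit the gain, since its success at C9orf72 does not predict success with triplet repeats.

We advised her to target unique sequence about 15 bp away with a single guide. She should assemble 230 pmol of that RNA with 120 pmol of wild-type Cas9 and deliver it to two million cells by electroporation, with no donor. A dozen subclones would usually contain no hit, so she should test around 250 by PCR. Only larger products count, because a failed reaction may reflect primer-site loss. Long reads and flank sequencing should precede the RNA work, and cut clones that kept their original length should serve as its controls.

Not every lab sees the same behaviour, and the frequency is only loosely known. She should check it on one plate, against untreated cells, before scheduling the transcription assays.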